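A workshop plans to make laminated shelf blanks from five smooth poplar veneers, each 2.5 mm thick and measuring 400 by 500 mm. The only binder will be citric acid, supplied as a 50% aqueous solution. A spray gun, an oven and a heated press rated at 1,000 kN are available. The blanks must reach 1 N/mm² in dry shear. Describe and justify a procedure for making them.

Model answer: Press capacity is no obstacle, since 3 MPa over 0.2 m² requires only 600 kN.

The open decision is how to distribute a binder that acts by reacting with the pieces it joins. Such an agent recruits their own polymers as the adhesive, so experience with glues that form a separate layer does not establish where it should go or how much is useful.

Here the acid esterifies hydroxyl groups in the wood. Chemistry alone would not predict the consequence of coating both mating faces, but in poplar it is severe delamination, and the blanks would be lost. The reason is unknown, and may lie in either placement or total dose.

Every joint should therefore consist of one treated and one untreated face. Each treated face needs 134 × 0.2 = 26.8 g of solution. Spray this on the upper sides of the bottom four sheets, protecting their undersides from overspray, and leave the top sheet alone. Mark the sprayed sides and dry at 60 °C for six hours. Stack with the marks up and the grain parallel, finishing with the bare sheet.

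Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. Examine cut edges and test dry shear. If plies separate, look for an inverted sheet or stray spray before adding acid.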